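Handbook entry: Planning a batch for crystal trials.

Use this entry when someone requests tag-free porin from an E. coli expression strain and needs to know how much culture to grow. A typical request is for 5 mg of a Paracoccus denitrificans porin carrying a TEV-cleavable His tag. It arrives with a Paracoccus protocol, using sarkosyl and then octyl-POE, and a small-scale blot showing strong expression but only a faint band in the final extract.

Most people would first scale up the culture to compensate for the faint band, or try more detergents on the pellet. Both can waste weeks. In E. coli membranes, sarkosyl can strand an otherwise extractable porin, even if the protocol works in the native organism. Settle the extraction route before calculating volume.

1. Divide a little total membrane into sarkosyl-treated and untreated portions. Extract each with octyl-POE, 1% SB3-14 or 5% Elugent. This matters most, because only untreated portions can reveal harm from the wash.
2. Blot equivalent amounts of every pellet and supernatant, including the wash, to locate losses. Retain sarkosyl if recovery is good. It suits many porins, and evidence for stranding is limited.
3. Try TEV in each successful detergent, because SB3-14 can inactivate it. If direct Elugent extraction passes both tests, continue with these starting conditions.
4. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent, with protease inhibitors that are EDTA-free to protect the nickel resin. Rotate overnight at 4 °C.
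5. Centrifuge at 100,000 × g for one hour to remove insoluble material.
6. Dilute the supernatant fourfold, to 1.25% Elugent, and recirculate over nickel resin overnight at 4 °C to capture the porin.
7. Wash with 0.25% Elugent and 30 mM imidazole in buffer, then elute at 250 mM imidazole. Chromatography now clears the inner membrane proteins.
8. Digest with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole. Collect the flow-through from a second nickel pass, which retains protease and uncut protein.
9. Gel-filter into 0.45% (w/v) C8E4, because Elugent is a mixture and crystallisation benefits from a defined detergent.
10. Check oligomeric state and unheated versus boiled gel mobility, since only folded protein counts. Divide the requested mass by the folded yield per litre to obtain the culture volume.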